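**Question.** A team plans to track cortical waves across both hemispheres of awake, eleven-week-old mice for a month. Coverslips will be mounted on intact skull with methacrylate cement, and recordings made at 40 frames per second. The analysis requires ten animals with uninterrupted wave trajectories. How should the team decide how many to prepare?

**Model answer.** The number depends on the yield of a step that becomes irreversible at a time the operator cannot choose. Self-curing materials can harden around bubbles or develop drying defects when repair is no longer possible.

Here, flawed cement could make waves appear to break or vanish. Ten successful surgeries might then supply far fewer than ten usable animals. Since some laboratories do well with cement and others do not, the yield must be measured locally.

The team should first pilot NOA61 under the coverslip, because it remains liquid until UV exposure. They should apply it centrally to untreated skull, add the glass, fill from the edges, and remove every bubble before curing with the eyes shielded. They should then check for obscured areas on surgery day and weekly for a month, and divide ten by the fraction of windows that stay usable.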